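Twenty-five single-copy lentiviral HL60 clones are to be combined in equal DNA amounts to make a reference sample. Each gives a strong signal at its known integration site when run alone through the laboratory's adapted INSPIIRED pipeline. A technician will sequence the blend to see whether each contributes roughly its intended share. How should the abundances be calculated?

Integration-site counts arise when randomly sheared junction fragments are aligned, filtered and tallied by length. In HL60 cells, the 95% identity cutoff can nearly erase an occasional site, and corrected shear lengths can understate clones at 50–75%. Neither problem applies to this blend. Every site already passes the same pipeline, and each clone will contribute about 4%, a level at which shear lengths usually outperform unique molecular identifiers. Keep the default cutoff, and divide each site's corrected shear-length count by the total for all sites.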